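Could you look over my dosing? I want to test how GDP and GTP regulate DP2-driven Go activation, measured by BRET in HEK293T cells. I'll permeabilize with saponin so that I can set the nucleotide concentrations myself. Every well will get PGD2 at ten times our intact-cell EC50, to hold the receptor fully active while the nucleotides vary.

DP2 loses roughly 30-fold in agonist potency in permeabilized G protein assays, so your dose may fall short. Labs' findings vary, so check yours. Titrate GTP around 1 µM and subtract GTP-only responses. In matched intact and permeabilized samples, divide the response to your dose by that to a saturating dose. If both reach about 90%, proceed. If permeabilized cells are nearly flat, inspect raw baselines, which can already look activated. If they respond but fall short, fit a curve spanning 0.3 to 1,000 times the intact-cell EC50 and dose from its plateau.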